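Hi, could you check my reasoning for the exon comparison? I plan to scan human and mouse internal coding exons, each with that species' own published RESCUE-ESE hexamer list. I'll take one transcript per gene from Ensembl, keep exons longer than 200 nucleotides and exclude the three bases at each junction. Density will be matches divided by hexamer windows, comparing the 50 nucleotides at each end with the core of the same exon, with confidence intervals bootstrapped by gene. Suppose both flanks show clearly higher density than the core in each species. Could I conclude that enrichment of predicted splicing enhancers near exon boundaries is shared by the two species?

The likeliest way for this result to mislead would be if the hexamer lists had the positional pattern built into them. RESCUE-ESE selects hexamers that are enriched in exons relative to introns, and in exons with weak splice sites relative to those with strong ones. Neither criterion contrasts the ends of an exon with its core, so the lists do not guarantee your result. The human and mouse lists differ in size and membership, which would complicate a comparison of absolute densities, but you are asking whether the same internal contrast appears in each species.

The splice sites could also create a boundary signal, but removing three bases at each junction takes out the main exonic part of their consensus. Dividing by hexamer windows accounts for the unequal lengths of flanks and cores, and your length cutoff leaves roughly 95 nucleotides of core even in the shortest exons. Comparing regions of the same exon controls for differences between genes, while using one transcript and bootstrapping by gene handles duplicated exons and the dependence among overlapping matches.

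That leaves sequence composition. These hexamers are rich in purines, especially adenine, so gradients in base or codon usage could produce higher density at the ends. This would matter if you were claiming selection for enhancer function. However, predicted enhancers would still be denser there, whatever the cause, and that is all your statement says. Similarly, the two species could share the pattern largely through common ancestry without making it any less shared.

I see little risk in your conclusion, so go ahead as planned. If both flanks clearly exceed the core in each species, you can say that enrichment of predicted splicing enhancers near boundaries is shared by human and mouse internal coding exons longer than 200 nucleotides.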